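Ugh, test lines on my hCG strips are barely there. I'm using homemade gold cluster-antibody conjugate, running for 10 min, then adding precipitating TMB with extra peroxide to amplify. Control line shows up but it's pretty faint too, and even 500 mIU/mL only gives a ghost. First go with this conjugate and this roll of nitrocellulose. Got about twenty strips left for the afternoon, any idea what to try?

With both lines faint, my best bet is weak catalysis by the conjugate, since gold clusters are far less active than HRP. Poor coupling or flow comes next, then poor membrane binding.

Before using more strips, dry 1 µL spots of conjugate (neat, 1:10 and 1:100) on an offcut, alongside unconjugated clusters at matched gold and a buffer blank, then develop them.

- If all spots are weak, try pH 4 with 0.1, 0.5 and 1 M peroxide, since clusters need far more than HRP substrates supply. Keep azide out. If they're glutathione clusters made without base, bring the next synthesis to about pH 10 with NaOH before heating, which can make them much more active. Keep the TMB acidic.
- If only the conjugate is weak, coupling or blocking has lost or masked clusters. Try five times more today, and increase cluster loading next batch.
- If both are strong, run a strip and develop it whole. Color stuck at the origin calls for 1% BSA and 0.1% Tween 20 in the running buffer.
- If it flows cleanly, stain an unused strip with Ponceau S. Weak lines suggest respotting at 1 mg/mL without detergent, ideally on another roll. Strong lines point to damaged or unlabeled antibody in the conjugate, so repurify or remake it.

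Test your best conditions at 0 and 500 mIU/mL, with a five-minute buffer chase before TMB, and save half the strips. If nothing helps, borrow an HRP or colloidal gold anti-hCG conjugate to check the strips independently.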